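Near the top of a sucrose gradient, a small RNA can sit far from the ribosomes it accompanies in cells. Unless fixed in place, it falls off during extraction and spinning, while the ribosomes look perfect.

Similarly, a myosin motor washed on beads can keep its tightest partner yet lose calmodulin, which it needs for full speed, probably because calmodulin lets go sooner. In both cases, sturdy survivors conceal a loss.

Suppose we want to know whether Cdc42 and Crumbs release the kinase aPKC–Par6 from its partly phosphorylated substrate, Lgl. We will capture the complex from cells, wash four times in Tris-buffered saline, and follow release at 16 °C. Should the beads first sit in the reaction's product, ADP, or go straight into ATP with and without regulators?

Here too, isolation selects for whatever holds tightest. The proteins persist, like the ribosomes, but the ADP left by the last phosphate transfer probably escapes, like the RNA. If regulators work by hastening its departure, washing has done their job. ATP alone frees most of the kinase, and they look dispensable.

Take the first route. Fixation would prevent the release being measured, so replace the missing piece, as one would calmodulin. Incubate half the beads with 10 µM ADP and 10 mM MgCl₂, keeping the rest for comparison. Without washing again, add buffer, 100 µM ATP, both regulators, or ATP with both. Over 15 minutes, expect loaded beads to release little kinase unless ATP and regulators arrive together.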